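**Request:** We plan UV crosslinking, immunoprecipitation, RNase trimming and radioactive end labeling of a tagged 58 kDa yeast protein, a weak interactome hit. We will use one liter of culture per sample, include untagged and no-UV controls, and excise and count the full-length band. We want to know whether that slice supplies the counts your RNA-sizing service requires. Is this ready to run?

**Reply:** Background radioactivity is the first concern with a faint sample, but your two controls will measure it. The other thing I notice is selection by size, which leaves out real positives whenever they differ from the majority. A weak hit can bind RNA through a minor form that migrates elsewhere, so judging binding from one slice can wrongly eliminate it.

Your question, however, is how much radioactivity that particular slice delivers. Another form could well be present and strongly labeled, but finding it would neither add counts to your slice nor remove any. The answer would be the same.

Please run it as written. Cut equal areas at the same position from the sample and both controls, count them under identical settings, and subtract background. Send us the net counts with the counting date, so that we can allow for decay and compare the yield with our minimum.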